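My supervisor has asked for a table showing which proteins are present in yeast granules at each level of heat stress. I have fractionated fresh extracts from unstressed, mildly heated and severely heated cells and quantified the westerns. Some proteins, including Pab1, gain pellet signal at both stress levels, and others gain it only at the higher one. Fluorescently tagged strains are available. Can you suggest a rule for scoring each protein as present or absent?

Most researchers would set an enrichment cutoff and mark everything below it absent. That would misclassify any protein that enters foci under mild heat but washes out during lysis. Pab1 can remain in the pellet throughout such losses.

Before scoring, collect images and a crosslinked series alongside a fresh native one. Straight after stress, expose half of every culture, controls too, to 1% formaldehyde on ice for 1 hour, followed by 0.1 M glycine. Wash before lysing, and give the fractions 20 minutes at 95°C in sample buffer. Calculate enrichment as the stressed pellet-to-supernatant ratio divided by the unstressed ratio from the same series.

Score native enrichment as "stable." Score visible foci with enrichment only in the crosslinked series as "probably labile." Use "not detected" when there are neither foci nor enrichment, and leave foci without enrichment unresolved.

Recovery by crosslinking has not been widely validated, so try your conditions on a few samples first. If cytosolic Pyk1 sediments, weaken the fixation and look for intact cells in the lysate.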